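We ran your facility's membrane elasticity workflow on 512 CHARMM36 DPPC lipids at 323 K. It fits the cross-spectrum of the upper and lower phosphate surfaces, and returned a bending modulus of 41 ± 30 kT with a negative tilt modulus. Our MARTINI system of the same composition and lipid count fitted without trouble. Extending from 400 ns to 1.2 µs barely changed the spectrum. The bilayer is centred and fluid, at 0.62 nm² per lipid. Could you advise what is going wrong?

Your box is most likely too small for a cross-spectrum fit in CHARMM36. Your area is reasonable for fluid DPPC, and tripling the run without changing the spectrum argues against poor sampling.

The leaflets undulate together only below a decoupling wavevector, qd, and the cross-spectrum loses power as q approaches it. The usual model adds a positive q⁻² tilt term to the q⁻⁴ bending term, so it can only accommodate a deficit by making the tilt modulus negative. The two parameters then trade off, inflating the uncertainty. For DPPC, qd is roughly 0.8 nm⁻¹ in CHARMM36 against 1.1 in MARTINI, so the atomistic system needs nearly twice as many lipids.

Your box is about 12.6 nm wide, so only two distinct magnitudes, 0.50 and 0.71 nm⁻¹, lie below qd. You need more than three to fit qd and both moduli.

I would try these on the existing trajectory:

- Plot q⁴S(q) for the cross, mean-surface and half-thickness spectra. A cross-spectrum that turns down or goes negative where thickness fluctuations become comparable supports this explanation.
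- Change the grid spacing or use a direct Fourier sum. If the downturn moves, smoothing or interpolation is removing power. Also confirm that each leaflet contains 256 phosphorus atoms.
- Fit only the lowest one or two magnitudes with bending alone, using errors from 100 to 200 ns blocks. Treat this as approximate, since neglecting tilt biases it low and neglecting decoupling biases it high.
- For a final number without a new run, use the lipid orientation spectrum method of Watson, Brown and colleagues, which works in boxes this size. Expect roughly 25 to 35 kT, and obtain the tilt modulus from the tilt fluctuations.

Don't report either current modulus or extend this run further. If you need a cross-spectrum value, use about 2,048 lipids to halve the lowest q, and allow a microsecond or so for the slower modes. Fit the area-normalised spectrum to q⁴S(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with bending modulus κ, tilt modulus κθ and qd all free. Keep q below 0.9qd, updating the window from the fitted qd, and analyse the MARTINI system the same way for comparison.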